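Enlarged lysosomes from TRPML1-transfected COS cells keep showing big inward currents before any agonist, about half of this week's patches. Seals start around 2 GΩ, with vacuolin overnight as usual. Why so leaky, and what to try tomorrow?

They may not be leaky. Overexpressed TRPML1 has basal activity, especially with an acidic pipette solution, so my first bet is real channel current in your highest expressers. The ramp shape should tell you: TRPML1 rectifies strongly inward with little outward current, while leak is roughly linear and reverses near 0 mV. Check this week's traces tonight.

Tomorrow, add 10 to 20 µM ML-SI3 to the bath when you see a big current. If it falls, pick dimmer cells, halve the DNA, or record about 24 hours after transfection. Check that the plasmid is wild type if the prep is new. ML-SA1 carryover could look identical, so replace the tubing, clean the chamber with ethanol, and record before any agonist enters the rig.

If the current is linear and resists block, the seal is probably failing at break-in, which a 2 GΩ starting value doesn't exclude. Use fresh fire-polished pipettes and shorter, gentler voltage pulses, check solution osmolarity, and patch promptly after isolating the vacuole. If large vacuoles seem fragile, try 1 µM vacuolin for only a few hours.

Include a few untransfected cells, since similar currents there point to the preparation or solutions. If it's still ambiguous, use NMDG as the pipette cation, which should remove inward TRPML1 current while a torn seal still conducts.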